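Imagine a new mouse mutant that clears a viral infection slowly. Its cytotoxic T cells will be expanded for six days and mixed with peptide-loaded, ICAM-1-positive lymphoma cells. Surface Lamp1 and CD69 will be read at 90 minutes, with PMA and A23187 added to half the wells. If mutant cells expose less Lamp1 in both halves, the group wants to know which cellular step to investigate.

A quick diagnosis of failed exocytosis could put the lesion too far downstream. Consider where the signal comes from.

Write control Lamp1 with drugs and targets as D + T, where D is the response to drugs alone and T is the increase on adding targets. In cultured mouse cytotoxic T cells, D is modest despite strong CD69. T is large, needs antigen and essentially disappears under LFA-1 blockade. A mutant with poor contact can therefore lose T with the drugs present. Talin loss likewise escapes rescue and reduces conjugates, while largely sparing CD69 and centrosome polarisation. If force through LFA-1 helps trigger fusion, as seems likely, even attached cells could lose T.

The balance of D and T differs between labs, so measure it. Test both genotypes with medium, drugs, targets and both stimuli, each with anti-LFA-1 or isotype antibody.

Where D is near-maximal in controls, follow an unrescued defect into the granule pathway. Where T dominates, label the two cell types differently and calculate double-positive events divided by all T cell events. Investigate adhesion if that fraction falls, and otherwise examine local signalling, integrin pulling, granule delivery and fusion.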